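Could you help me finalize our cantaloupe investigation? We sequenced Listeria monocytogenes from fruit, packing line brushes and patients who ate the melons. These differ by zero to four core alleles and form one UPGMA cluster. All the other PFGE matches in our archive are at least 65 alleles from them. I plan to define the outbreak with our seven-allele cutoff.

Your cutoff is suitable here. Cutoffs and UPGMA can mislead when an unrelated isolate lies about as close to outbreak members as they lie to each other, and membership then depends on careful reading of a rooted neighbor-joining tree. Your nearest outsider is at least 65 alleles from a group spanning four, so the algorithm is very unlikely to move the boundary.

Keep the dendrogram, list the fruit, brush and patient isolates together, and report both distances. Finish with the routine whole-genome confirmation and attach the exposure and traceback evidence.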